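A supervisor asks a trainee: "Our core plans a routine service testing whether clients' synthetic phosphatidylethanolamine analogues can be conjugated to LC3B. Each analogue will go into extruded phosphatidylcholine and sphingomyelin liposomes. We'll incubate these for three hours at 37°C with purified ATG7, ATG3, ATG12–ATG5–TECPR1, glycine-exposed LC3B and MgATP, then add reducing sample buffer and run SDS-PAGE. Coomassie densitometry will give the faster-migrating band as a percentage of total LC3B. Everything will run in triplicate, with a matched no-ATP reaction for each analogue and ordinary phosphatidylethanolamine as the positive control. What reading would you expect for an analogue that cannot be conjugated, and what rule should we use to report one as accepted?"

The tempting expectation is zero, since an analogue that cannot be conjugated yields no lipidated LC3B. The assay measures mobility, however, so zero follows only if nothing else in the complete reaction makes LC3B run faster.

Proteolysis by a contaminant could do so, but would generally appear without ATP as well. The thioesters with ATG7 and ATG3 run much higher and are largely broken by reducing buffer. Phosphatidylcholine and sphingomyelin lack the primary amine needed for conjugation, while sphingomyelin supports TECPR1 activity, which the positive control verifies.

The activation step is more troublesome. ATG7 uses ATP to adenylate the exposed glycine of LC3B before any lipid participates. That adenylate is not a thioester, so reduction cannot be assumed to remove it. With no usable acceptor, activated LC3B may accumulate or react with water or small nucleophiles in the buffer over three hours. Hydrolysis simply restores the starting protein, but the other products carry a modified C-terminus, and small modifications can shift this protein appreciably. Adenylated LC3B can, from recollection, run close to the lipidated form, although its abundance under these conditions cannot be predicted.

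Such a band would require ATP, reproduce in triplicate and resemble the positive control. Every planned check would therefore support a false acceptance, because omitting ATP removes the background along with the real reaction. Subtracting a blank helps, but cannot establish identity, since an analogue might itself alter how much intermediate accumulates.

A nonconjugatable analogue may thus give a nonzero reading, and the risk of false positives is too substantial to accept analogues against the no-ATP lane alone. Each run should include a complete reaction, with ATP, on liposomes containing only phosphatidylcholine and sphingomyelin. An analogue should be reported as accepted only when its faster band exceeds that blank beyond replicate variation and intact-protein mass spectrometry shows LC3B plus the analogue minus water. Otherwise, the report should read "conjugation not demonstrated."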